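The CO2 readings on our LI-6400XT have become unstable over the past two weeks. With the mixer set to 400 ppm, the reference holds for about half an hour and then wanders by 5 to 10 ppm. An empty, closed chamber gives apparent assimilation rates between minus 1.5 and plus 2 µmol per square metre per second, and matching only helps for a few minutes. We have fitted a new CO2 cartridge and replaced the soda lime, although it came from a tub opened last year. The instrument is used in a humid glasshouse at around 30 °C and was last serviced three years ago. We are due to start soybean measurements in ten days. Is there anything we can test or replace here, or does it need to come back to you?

You can probably fix this on site. Spent soda lime is my first suspect, and a wandering reference points upstream of the chamber. After a 30 minute warm-up, try these in order:

1. Fit soda lime from a sealed tub and fresh desiccant. With the mixer off and full scrub, reference CO2 should settle near zero. Blow towards the inlet: a rise of more than about 2 ppm means incomplete scrubbing. Only re-zero with fresh chemicals.
2. Check for leaks by blowing through a straw around the chemical tubes, hose connections and chamber. Clean or replace seals wherever CO2 jumps.
3. Remove the mixer from the test by switching it off and drawing air through a 20 litre buffer container on full bypass. If only that steadies the readings, replace the cartridge O-ring and regulator oil filter.
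4. Run for two hours in a cool, dry room. Stability there suggests moisture or temperature effects, so flush with dry air and let the instrument reach glasshouse temperature before use. Also check that the match valve moves and the chamber fan runs.

Aim for a reference steady within about 1 ppm and empty-chamber assimilation within about 0.5 of zero. If it drifts on scrubbed, dry air, or the mixer still wanders, it needs servicing. Test by tomorrow, and request a provisional service slot or loan now.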